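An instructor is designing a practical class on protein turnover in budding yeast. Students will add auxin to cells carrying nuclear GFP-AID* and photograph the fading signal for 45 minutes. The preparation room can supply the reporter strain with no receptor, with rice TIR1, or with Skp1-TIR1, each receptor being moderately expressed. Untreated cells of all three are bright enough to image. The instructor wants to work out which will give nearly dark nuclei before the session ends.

Most people would try the fusion first, because tethered Skp1 should help build the ligase and does improve depletion in fission yeast. In S. cerevisiae it can slow degradation, so derive the choice from the signal instead.

Background-subtracted fluorescence passes through two losses. Before auxin, the receptor removes a fraction L = 1 − F(receptor)/F(no receptor). After auxin, a fraction R(t) = F(t)/F(0) of that starting signal survives. Relative to the untreated receptor-free strain, what remains is therefore (1 − L) × R(t).

For plain TIR1, expect L near 0.3 and R near zero after roughly 20 minutes. For the fusion, expect L near zero, but R may need about two hours to get as low. Only plain TIR1 is likely to fit the class, and its dimmer start is harmless here. The fusion suits work that needs an intact baseline and can wait.

These values rest on sparse evidence, so rehearse once. Measure L, add 1 mM NAA in early log phase, and photograph every few minutes. Treat the receptor-free strain too, because NAA alone can dim GFP slightly.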